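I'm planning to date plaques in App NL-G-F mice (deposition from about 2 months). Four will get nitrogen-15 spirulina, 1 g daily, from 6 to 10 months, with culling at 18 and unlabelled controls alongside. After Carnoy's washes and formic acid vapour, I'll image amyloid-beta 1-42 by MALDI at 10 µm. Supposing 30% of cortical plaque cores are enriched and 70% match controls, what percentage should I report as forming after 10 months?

Imagine that you report 70% and it proves wrong, even though the controls showed natural isotope abundance and the labelled mice gave clear enrichment. The step those checks cannot see is the assignment of a date to an unlabelled core. A core built after the label washed out contains ordinary nitrogen, but so does one built before feeding began. Your controls match both equally well.

For that ambiguity to be harmless, almost no cores could predate 6 months. In NL-G-F mice, deposition starts at about 2 months and cortical plaque load is already substantial by 6. Those cores persist, so early plaques could easily account for much of your 70%, and probably most of it. Labelled peptide added later would mainly coat them, leaving the centres unenriched.

The boundaries of the enriched group are also soft. Nitrogen-15 recycled from body protein will keep labelling new amyloid for perhaps some weeks after 10 months, and a 10 µm pixel or an off-centre section can mix an old core with its labelled shell. These effects could shift the 30%, but they are secondary to having four months of deposition before the pulse.

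You should not report a percentage forming after 10 months from these data. Report that 30% of cores incorporated label during or shortly after the pulse, and that 70% were unenriched and formed either before or after it. The late fraction lies roughly between zero and 70%, probably towards the lower end. Your images may help divide that group, since an unlabelled core inside an enriched shell indicates an early plaque, while a plaque unlabelled throughout is a candidate late one. For a clean figure, feed label from before deposition, at about weaning, through 10 months, and cull a few mice then to confirm that essentially every core is enriched.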